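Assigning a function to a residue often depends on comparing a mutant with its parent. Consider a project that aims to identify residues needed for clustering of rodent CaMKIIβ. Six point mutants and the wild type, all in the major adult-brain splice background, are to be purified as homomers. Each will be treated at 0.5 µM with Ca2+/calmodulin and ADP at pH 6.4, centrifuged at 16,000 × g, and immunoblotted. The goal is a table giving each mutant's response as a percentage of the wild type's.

A percentage is only as good as its denominator. Wild-type β gains almost no pellet on induction when spun at 16,000 × g, even though that force serves well for CaMKIIα. Dividing by so small a gain magnifies noise, and a defective mutant looks much like its parent. At 100,000 × g the wild-type gain is clear, so a loss can be measured.

Begin by pre-clearing every stock at 100,000 × g for 45 min at 4 °C. Dilute to 0.5 µM in 25 mM PIPES pH 6.4 containing 20 mM KCl, 10 mM MgCl2, 0.5 mM dithiothreitol, 0.1 mg/mL BSA and 0.1% Tween 20. Induce for 5 min at room temperature with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP.

Each protein needs its own non-induced sample, made at pH 7.4 with 50 mM EGTA and without calcium, calmodulin or ADP. A second EGTA sample at pH 6.4 separates the effect of the activators from that of acidity.

Next, sediment all samples at 100,000 × g for 30 min at 4 °C, with wild type in every run. Immunoblot pellets and supernatants, correct for loading, and divide the pellet signal by the sum of the two. Subtract the control fraction from the induced fraction, using the same kind of control throughout. The table entry is 100 × (mutant gain)/(wild-type gain).

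These entries describe sedimentation. The idea that β forms smaller or less dense clusters than α remains a hypothesis, and any statement about size calls for light scattering or electron microscopy. Mutants also need not share their parent's dependence on force, but the spin that reveals the parent's response is the right starting point. Build the table from the 100,000 × g measurements, and follow up the mutants whose gain is reproducibly reduced.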